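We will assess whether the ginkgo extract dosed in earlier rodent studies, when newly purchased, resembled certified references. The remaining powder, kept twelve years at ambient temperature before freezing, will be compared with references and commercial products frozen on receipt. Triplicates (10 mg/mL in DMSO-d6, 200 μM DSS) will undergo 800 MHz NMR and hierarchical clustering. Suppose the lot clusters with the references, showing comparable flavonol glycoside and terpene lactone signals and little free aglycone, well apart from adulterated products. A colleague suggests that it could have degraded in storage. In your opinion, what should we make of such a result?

I start by asking what twelve years of warmth, air and any moisture admitted by the container would do. Hydrolysis would turn flavonol glycosides into free aglycones, oxidation would deplete flavonols, and lactone breakdown would reduce the ginkgolide and bilobalide signals. Low aglycone alone might hide hydrolysis followed by oxidation, but then the glycosides would be depleted too, and they aren't. To overturn the reading, ageing would have to convert an atypical extract into one matching references that were frozen on receipt. I would expect it to move the lot away from them.

Next I wonder whether preparation could manufacture the resemblance. Cold powder can collect condensation, and DMSO absorbs water, shifting exchangeable proton signals, but neither should appreciably cleave glycosides during an ordinary run. DMSO dissolves both marker classes and the aglycones well, so it wouldn't conceal that damage. DSS at 200 μM contributes a few small, excludable signals common to every tube. The separation of adulterated products also shows that the procedure preserves meaningful differences.

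I would take the result as good evidence that the lot resembled authentic, reference-quality ginkgo extract when purchased, and that its major constituents survived storage largely intact. The colleague could be right about trace or labile compounds below NMR sensitivity, so I would report the storage history and limit the claim to the major constituent profile. Degradation would have been a serious alternative explanation for a mismatch, but it is a poor explanation for this match.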